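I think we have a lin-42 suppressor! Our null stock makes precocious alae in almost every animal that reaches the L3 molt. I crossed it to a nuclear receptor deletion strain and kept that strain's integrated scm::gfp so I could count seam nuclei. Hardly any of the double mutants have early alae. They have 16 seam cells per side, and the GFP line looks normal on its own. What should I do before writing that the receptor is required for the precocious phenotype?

Results like yours can arise when a cross brings in scm::gfp, whatever else it brings. This multicopy reporter alone leaves lin-42 nulls with almost no early alae, so your deletion may be contributing nothing. Your checks cannot distinguish these possibilities. Marked nulls keep 16 seam cells, and the GFP line has no precocious alae to lose.

Recover the double mutant without GFP and compare it with the unmarked null. Include lin-42 with scm::gfp alone to see the marker's contribution, since the effect is documented for only one null allele.

Hatch all strains sparsely onto food, because starvation suppresses too, and allow for about three quarters arresting. Confirm that vulval invagination tracks the L3 molt, then use DIC to record absent, partial and complete alae. Begin with 20 animals each, and run Fisher's exact test on both the any-alae and complete-alae fractions.

Claim suppression only if it persists without the reporter. If you need labeled nuclei, test elt-5::his-24::mCherry, which generally preserves early alae. Avoid substituting mlt-10::gfp, which also suppresses strongly.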